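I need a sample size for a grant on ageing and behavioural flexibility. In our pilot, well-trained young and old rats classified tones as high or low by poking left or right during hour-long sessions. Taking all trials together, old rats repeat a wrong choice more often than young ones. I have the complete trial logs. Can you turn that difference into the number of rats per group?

Re-estimate the difference before powering on it. Old rats may simply spend longer ignoring tones and favouring one port, which can make post-error switching look like repetition. Check for flat positive error weights across lags and repetition growing over successive mistakes. Fit a hidden Markov model with logistic tone and bias terms per state, then estimate history weights on trials with engaged probability above 0.8, retaining original lags. Evidence for reversal is limited, so compare against identically analysed simulations with states but no history effects. Calculate sample size from the engaged difference and its between-rat variability.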